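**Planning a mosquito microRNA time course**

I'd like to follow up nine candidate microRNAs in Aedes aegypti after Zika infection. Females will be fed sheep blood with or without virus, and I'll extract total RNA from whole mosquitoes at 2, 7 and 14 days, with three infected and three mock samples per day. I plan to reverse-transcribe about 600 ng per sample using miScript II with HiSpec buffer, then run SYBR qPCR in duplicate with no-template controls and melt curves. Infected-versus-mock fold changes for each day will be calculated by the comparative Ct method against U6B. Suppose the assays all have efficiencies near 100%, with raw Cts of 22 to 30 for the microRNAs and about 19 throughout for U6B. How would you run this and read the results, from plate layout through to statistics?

This is a straightforward comparative Ct experiment. Efficiencies near 100% justify treating each cycle as a doubling, and Cts of 22 to 30 are comfortably measurable.

The main thing that could mislead you is a reference that responds to infection, since that would shift all nine fold changes together. However, U6B stays near 19 with equal RNA input across treatments and days, leaving little room for such a shift. Both groups also receive blood and are compared at the same age, so digestion and ageing are shared. The ordinary reading holds.

Reverse-transcribe all 18 samples in one batch and dilute the cDNA equally. Ten assays in duplicate need 360 wells, so everything fits on one 384-well plate with 20 no-template wells. With 96-well plates, keep each day's six samples together for any given assay, and include U6B on each plate. Use one threshold per assay, look for single melt peaks and clean blanks, and repeat duplicates that differ by more than about 0.5 cycles.

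Average the duplicates and calculate each sample's ΔCt as microRNA Ct minus U6B Ct. For each day, subtract the mean mock ΔCt from the mean infected ΔCt to obtain ΔΔCt. The fold change is 2^(−ΔΔCt), so −1 means a doubling and +1 means a halving.

Do the statistics on ΔCt, with three biological replicates per group. For each microRNA, fit a two-way ANOVA with infection, day and their interaction, then compare infected with mock within each day. Apply a Benjamini-Hochberg correction across the 27 comparisons, and plot individual samples alongside fold changes and back-transformed 95% confidence intervals.

With three replicates, consistent changes of roughly twofold or more are the likeliest to be detected, while smaller ones may remain unresolved. Report those that pass as infection-associated changes in whole-mosquito microRNA abundance on that day.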